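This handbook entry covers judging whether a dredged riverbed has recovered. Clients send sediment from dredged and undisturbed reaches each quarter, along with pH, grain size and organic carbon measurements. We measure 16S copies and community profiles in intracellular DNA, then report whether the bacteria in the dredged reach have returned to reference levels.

Wash cells off the sediment before lysis, and validate that choice for each reach. Even normal kit loads of solids can remove more DNA than attached cells add, making a recovered bed look depleted.

1. Spike replicate portions with distinguishable gram-positive and gram-negative cells, about 10^7 each, and wait 15 minutes. Whole cells test lysis as well as purification.
2. Wash three times in 0.12 M sodium phosphate (pH 8), spinning at 500×g for 10 minutes at 4 °C, to leave grains behind.
3. Spin the pooled washes cold at 10,000×g for 30 minutes to collect cells apart from extracellular DNA.
4. Extract pellet, solids and both together in matching buffers. This check matters most, because sediment evidence is sparse and laboratories' findings conflict.
5. Divide copies recovered, measured by digital PCR, by copies added. If combining does worse than the pellet alone, exclude solids or process them separately. Do not borrow the choice from soil, where solids often help.
6. Compare native 16S yields and profiles across preparations before judging the reaches, since resident cells probably detach less readily than spikes.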